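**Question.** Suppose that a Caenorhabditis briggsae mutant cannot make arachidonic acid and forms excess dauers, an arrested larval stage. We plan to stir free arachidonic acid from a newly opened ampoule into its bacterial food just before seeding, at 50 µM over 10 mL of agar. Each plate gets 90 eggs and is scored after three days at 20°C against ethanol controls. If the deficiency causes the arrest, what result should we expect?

**Model answer.** An oxidised stock is the obvious concern, but the ampoule is fresh. More important, a compound offered outside an intact animal has to act inside it. Whatever crosses the intervening layers poorly will seem ineffective, however responsive its target. Gently isolated leaf hairs, for instance, stay pale after a few minutes in the pectin dye Toluidine Blue despite containing pectin, probably because their undamaged walls admit it slowly.

Here the lipid must cross the worm's membranes, so dauers might remain common even if the hypothesis is right.

In C. elegans fed this way, 50 µM methyl arachidonate reduces dauer formation where the free acid fails, presumably through better entry. For C. briggsae this is only a suspicion, so compare both forms. Mix 5 µL of 100 mM methyl ester in ethanol into each test plate's bacteria immediately before seeding. Accept a negative result only after LC-MS/MS shows the lipid or its products in washed worms.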